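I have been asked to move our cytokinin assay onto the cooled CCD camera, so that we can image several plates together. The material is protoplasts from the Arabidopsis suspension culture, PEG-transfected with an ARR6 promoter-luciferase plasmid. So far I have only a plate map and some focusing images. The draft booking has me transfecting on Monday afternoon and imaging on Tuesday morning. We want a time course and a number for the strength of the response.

Tuesday would give me brighter pictures, but what would that light be? The plasmid is expressed all night without hormone, and the accumulated enzyme probably swamps whatever cytokinin adds. With background B and hormone-dependent signal S, my fold induction is 1 + S/B. A large B pushes that toward one on any detector, and dividing by the first frame won't bring it back. I could lose most of the visible response while the cells' own genes responded perfectly well. I'll rebook for a single day.

I'll transfect early on Monday, call the last wash time zero, and keep the cells at about 25°C. At 6 hours I'll divide each transfection into at least four mock and four treatment wells, add D-luciferin to 200 µM, and immediately take a frame every 5 minutes for an hour. At 7 hours I'll add trans-zeatin to 1 µM, or solvent, and restart the camera at once for up to 10 hours. A fast promoter should peak an hour or two in.

For a positive control I'll co-express a type-B response regulator, remembering that it may lift the background too. Extra plasmid lowers reporter output, so empty vector must equalize total DNA.

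After drawing a region around each well, I'll confirm that paired baselines agree and integrate the post-treatment curves. I'll report treated area divided by mock area, and treated area minus mock area.

The 6-hour figure rests on one culture, so I should try 4, 6 and 8 hours alongside overnight on ours. I'll keep whichever best separates treated from mock relative to replicate scatter, even if the images look dim. If the wells glow but hardly respond, I'll shorten the rest first, and use qPCR of an endogenous target to see whether the cells sensed the hormone.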